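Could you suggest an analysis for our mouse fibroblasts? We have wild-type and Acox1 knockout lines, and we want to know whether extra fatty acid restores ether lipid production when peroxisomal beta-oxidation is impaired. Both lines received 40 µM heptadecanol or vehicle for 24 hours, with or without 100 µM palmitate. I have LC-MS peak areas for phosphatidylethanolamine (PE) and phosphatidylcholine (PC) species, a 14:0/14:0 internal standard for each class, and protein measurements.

Judge rescue from PE(O-39:7), and report PC(O-37:4) separately. In beta-oxidation-deficient HeLa cells, palmitate restores ether PE labeling almost fully without moving ether PC. In wild type, it markedly lowers ether PC labeling. PC alone would therefore miss a rescue, while a total would dilute the recovery and lower your reference.

1. Confirm that both markers are abundant and increase with labeling time in your fibroblasts.
2. Calculate each abundance as (marker area / class standard area) × standard amount / mg protein, in arbitrary units.
3. Subtract the matching value without heptadecanol to obtain net synthesis.
4. Ask whether palmitate raises the knockout's own PE value, then compare that level with both untreated and supplemented wild type.
5. Check that other labeled ether PE species agree.

The evidence for this split comes from HeLa at one dose and time, so examine both classes in your mouse cells. If palmitoyl diacyl PC rises while other PC species fall, suspect altered PC composition before concluding that synthesis is inhibited.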